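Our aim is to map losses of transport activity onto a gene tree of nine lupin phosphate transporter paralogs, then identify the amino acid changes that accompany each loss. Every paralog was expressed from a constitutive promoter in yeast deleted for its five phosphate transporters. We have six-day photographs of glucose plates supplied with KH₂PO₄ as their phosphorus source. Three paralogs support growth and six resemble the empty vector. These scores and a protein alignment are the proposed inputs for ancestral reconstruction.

The six negatives will be coded as unresolved until retested. Growth on inorganic phosphate (Pi) alone requires a paralog to cover the entire phosphorus demand, so weak transporters could enter the tree as false losses.

**Retesting.** Cells will be pregrown with 1 mM glycerol-3-phosphate (G3P), washed and starved of phosphorus for four hours. We will spot them on 0, 0.1, 1 and 10 mM Pi, each with and without 1 mM G3P to sustain basal growth. Every plate will carry empty-vector, known-transporter and wild-type controls. Supplemented plates will be read at about three days, and the others for up to six.

**Coding.** Rescue on Pi alone counts as active. A Pi-dependent advantage over the same plate's empty vector, seen only with G3P, counts as provisionally weak. No advantage, or an equal one on G3P alone, counts as undetected.

**Reconstruction.** Only undetected paralogs will be treated as possible losses. Because the supplement has been tried on few proteins, we will check assignments that determine a branch by radiolabeled uptake before interpreting substitutions.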